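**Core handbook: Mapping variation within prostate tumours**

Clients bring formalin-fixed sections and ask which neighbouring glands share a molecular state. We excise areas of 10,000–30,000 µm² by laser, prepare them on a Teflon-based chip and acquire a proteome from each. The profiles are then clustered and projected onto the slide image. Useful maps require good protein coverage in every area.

1. **Immerse each piece in 13 µL of 25 mM triethylammonium bicarbonate alone.** This choice protects the coverage that clustering needs. Dodecyl maltoside (DDM), though useful in plastic, tends to lower identifications here even at small doses, and Teflon probably adsorbs little anyway.
2. **Flip the chip onto a prechilled 96-well plate.** Saturated air preserves the hanging drops.
3. **Heat for 40 minutes on an open 90 °C block, then cool for five.** Heating reverses crosslinks.
4. **Supply 2.5 µL of trypsin/Lys-C at 10 ng/µL and incubate inverted for one hour at 37 °C.** On-tip digestion sacrifices about half the identifications.
5. **Acidify with 1 µL of 10% formic acid.** This ends digestion before transfer into conditioned C18 tips at 800 × g for one minute.
6. **Disable fixed cysteine alkylation.** No alkylating agent was used.

The advantage of omitting DDM is not consistent across labs. Before each new tissue or membrane-focused project, test its presence and absence on at least five matched areas apiece, with blanks. Compare identifications, variation and missed cleavages from separate searches.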